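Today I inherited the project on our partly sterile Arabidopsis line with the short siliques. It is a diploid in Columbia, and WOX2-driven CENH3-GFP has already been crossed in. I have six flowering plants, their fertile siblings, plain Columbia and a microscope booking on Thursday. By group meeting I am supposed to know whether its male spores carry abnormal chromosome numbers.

My first decision is spore age. Thin-walled youngsters tempt me, but until mid-uninucleate they carry an autofluorescent green dot that I could mistake for a centromere, and WOX2 labeling won't have started. I need late uninucleate spores, so I'll count z-stacks of big, vacuolate cells with one decondensed nucleus, skipping doublets and older pollen. Not every lab gets the same result, so I'll begin Thursday with bud series from a fertile reporter sibling and plain Columbia at matched settings, finding where the background dot is gone and centromeres shine.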